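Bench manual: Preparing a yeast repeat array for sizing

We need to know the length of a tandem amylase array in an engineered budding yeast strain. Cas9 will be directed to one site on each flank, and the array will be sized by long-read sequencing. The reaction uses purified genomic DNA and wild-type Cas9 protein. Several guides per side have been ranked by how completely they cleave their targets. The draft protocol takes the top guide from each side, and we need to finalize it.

Rejecting this pair for being too strong would only cost you full-length fragments. Unequal strengths matter when nicks on both flanks drive array expansion in dividing cells, where two strong nicks can underperform. Purified DNA undergoes neither replication nor repair, so proceed as drafted.

1. Use the best guide on each side, because releasing the array requires both cuts.
2. Check cleavage at both sites, since the poorer cut limits recovery.
3. Handle the DNA gently and size reads spanning both flanks, because broken molecules understate array length.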